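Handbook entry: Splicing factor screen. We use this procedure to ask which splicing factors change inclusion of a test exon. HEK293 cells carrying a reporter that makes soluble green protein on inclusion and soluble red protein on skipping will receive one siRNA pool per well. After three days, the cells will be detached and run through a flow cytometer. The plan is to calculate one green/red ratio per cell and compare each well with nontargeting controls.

The usual approach assigns one ratio to each cell, which can mislead when that ratio comes from only part of it. In fly motor neurons, for example, some splicing reporters read differently in terminals and cell bodies. Here the cytometer collects light from each entire HEK293 cell, so no compartment is being selected and one ratio per cell is appropriate.

1. Run nonfluorescent and single-color controls, so that you can account for autofluorescence and spillover between channels.

2. Gate on live single cells, because debris and doublets do not represent individual intact cells.

3. Keep detector settings fixed and both channels on scale, since a clipped signal distorts the ratio.

4. Retain cells with reporter expression clearly above background, as ratios of two very faint signals are unstable.

5. Calculate green/red for each cell and take the median for each well, which limits the influence of outliers.

6. Compare replicate wells with nontargeting controls on the same plate, to allow for variation between plates.

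Run the screen as planned, and advance factors that reproducibly shift the whole-cell ratio.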